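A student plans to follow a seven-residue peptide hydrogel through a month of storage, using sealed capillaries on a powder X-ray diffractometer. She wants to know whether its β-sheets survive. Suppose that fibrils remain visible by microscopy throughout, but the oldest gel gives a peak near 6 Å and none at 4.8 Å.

Does this establish that the sheets are gone?

No. Short semenogelin I fragments can give this pattern in solution while forming β-sheet fibrils, which is reason to check her gel too.

What should she measure?

She should exchange trifluoroacetate, which obscures amide I, for chloride, and age one D₂O gel. She should then split it for same-day infrared and diffraction, with aggregates in the beam.

Which result decides?

The infrared does. With fibrils and a strong, narrow band near 1620 cm⁻¹, she should conclude that β-sheets survive despite the undetected reflection.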